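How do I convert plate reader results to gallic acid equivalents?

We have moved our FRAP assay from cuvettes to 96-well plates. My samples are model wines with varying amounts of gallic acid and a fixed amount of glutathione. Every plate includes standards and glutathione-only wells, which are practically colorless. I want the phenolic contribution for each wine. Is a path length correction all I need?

Small thiols can greatly amplify a phenol's FRAP response while giving almost no color themselves. This happens in wells just as in cuvettes, so neither path length correction nor your glutathione control will fix it.

At two thiols per phenol, be prepared for roughly double the proper signal, and nearly fivefold with some pairs. Your lowest-phenol wines will suffer the largest relative bias. Calculating a correction from one or two recycled electrons per thiol tends to remove too little.

Instead, mask the glutathione with 2.5 moles of mercury(II) acetate per mole before dispensing the reagent. Less than one equivalent masks incompletely, and more than 2.5 clouds the wells. Both raise the reading. Mercury is highly toxic, so collect plates and tips as hazardous waste.

These figures rest on a few pure compounds. On your own plates, confirm that mercury leaves the blank unchanged and that a masked standard mixture reads within about 10% of gallic acid alone. Then convert using your standards. If you ever want a total that includes glutathione, use CUPRAC, which is nearly additive.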